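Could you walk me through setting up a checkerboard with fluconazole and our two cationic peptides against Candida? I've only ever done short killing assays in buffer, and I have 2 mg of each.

Use broth microdilution in MOPS-buffered RPMI at pH 7, with one plate per peptide. Measure each MIC alone first, over about 0.4 to 100 µM, because salts weaken cationic peptides unequally. One may still inhibit at its buffer killing concentration while the other needs tens of times its own. If they're inactive, try diluted medium with its own controls.

- Make twofold dilutions at four times final strength, topping out at a final concentration of two to four times each drug's own MIC. Use polypropylene to limit sticking.
- Add 50 µl fluconazole across ten columns and 50 µl peptide down seven rows, leaving drug-alone, growth and sterility controls.
- Add 100 µl cells for about 1,000 CFU/ml final, incubate at 35°C and read OD at 24 hours, using 50% inhibition throughout.
- Sum each drug's combined MIC divided by its solo MIC. Synergy is 0.5 or less, and antagonism is above 4.

Starting at 64 µg/ml takes roughly 0.35 mg per plate, so three repeats fit.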